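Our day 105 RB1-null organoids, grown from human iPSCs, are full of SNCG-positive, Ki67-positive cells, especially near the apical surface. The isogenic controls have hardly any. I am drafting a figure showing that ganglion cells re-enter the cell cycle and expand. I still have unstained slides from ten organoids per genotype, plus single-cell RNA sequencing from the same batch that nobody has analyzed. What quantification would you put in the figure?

Hold off on that conclusion until you have read a cone marker in those same cells. RB1-null cone precursors divide and can stain for SNCG. The apical position is a warning, since ganglion cells mostly sit basally.

1. Stain the remaining slides for DAPI, SNCG, Ki67 and RXRγ together. Should RXRγ label control ganglion cells, substitute CRX or OTX2 after verifying tumor labeling.
2. Use z-stacks to trace each SNCG-positive cell body to its nucleus. Classify cone-negative cells as candidate ganglion cells and cone-positive cells as cone-like.
3. Plot the Ki67-positive fraction of each class. Add counts per organoid, because tumor growth dilutes percentages.
4. For each genotype, show contamination as cone-like SNCG-positive cells divided by all SNCG-positive cells.
5. If cycling candidates remain, run a VSX2 panel to look for progenitors.

This scoring has not been formally validated, so use your sequencing as a check. Remove doublets, annotate clusters from many genes, and look for SNCG in the proliferating cone cluster. The ganglion share may have fallen even though SNCG staining rose.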